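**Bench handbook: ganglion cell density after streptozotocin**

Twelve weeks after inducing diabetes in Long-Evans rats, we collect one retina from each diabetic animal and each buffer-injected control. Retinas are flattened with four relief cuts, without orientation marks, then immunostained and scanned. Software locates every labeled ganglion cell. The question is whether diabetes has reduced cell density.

1. **Locate each optic disc.** It anchors the comparison anatomically.
2. **Draw the largest disc-centered circle whose radius every mount reaches all around, ignoring relief cuts.** Dissection removes varying amounts of cell-poor periphery, possibly more in diabetes. This inflates whole-mount density and lowers totals despite perfect counting.
3. **Divide cells by tissue area inside that same circle, excluding gaps.** Using each mount's own outline could hide diabetic cell loss.
4. **Compare groups using one value per rat.** Restrict conclusions to the circle, because the periphery was excluded.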